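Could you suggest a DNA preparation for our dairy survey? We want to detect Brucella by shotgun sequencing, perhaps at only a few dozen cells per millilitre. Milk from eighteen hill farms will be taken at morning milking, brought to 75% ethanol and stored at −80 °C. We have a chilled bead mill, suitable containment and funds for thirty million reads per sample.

Your choice turns on a preservative that kills the specimen before you handle it. It is easy to cross off every method that relies on a cell barrier, but a barrier can remain useful after life has ended. Coral algae that were alive when placed in formalin reportedly still keep out the dye trypan blue, although nobody knows why.

The barrier you need is the one that shields bacterial DNA while cow cells are opened and their DNA digested. If you assume that ethanol has ruined it and extract everything, over 95% of the reads will typically be bovine, and a contaminated farm could appear clear.

Selective host lysis can still work after this storage, detecting Brucella at roughly 20–30 cells/mL, so start there. Pellet 4 mL of the mixture at 16,000 × g, remove all the supernatant and resuspend in 200 µL of PBS. Complete HostZERO depletion before bead beating for 3 minutes at 50 Hz. Sequence kit blanks, since reagent DNA can resemble enriched Pseudomonadaceae.

The tolerance is unexplained and may be partial. Pilot split samples with and without depletion, including unspiked milk and milk spiked before preservation, and keep the step if target reads per million rise well clear of background.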